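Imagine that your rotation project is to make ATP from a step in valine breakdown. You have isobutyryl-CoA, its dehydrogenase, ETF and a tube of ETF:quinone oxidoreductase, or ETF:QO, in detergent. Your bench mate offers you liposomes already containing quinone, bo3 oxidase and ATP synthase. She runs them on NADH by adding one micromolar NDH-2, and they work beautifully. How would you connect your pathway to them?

You'd probably squirt in the ETF:QO, and electrons would indeed flow. But from about half a micromolar, you risk losing ATP synthesis, apparently because protons leak. Her enzyme being tolerated tells you nothing about yours. So start again. Loosen fresh liposomes with 0.5% cholate, add synthase, oxidase and ETF:QO, and remove the detergent last. Then check that NADH makes as much ATP as it does in her vesicles. That half-micromolar limit is tentative, by the way. To test it, titrate your enzyme into her assay.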